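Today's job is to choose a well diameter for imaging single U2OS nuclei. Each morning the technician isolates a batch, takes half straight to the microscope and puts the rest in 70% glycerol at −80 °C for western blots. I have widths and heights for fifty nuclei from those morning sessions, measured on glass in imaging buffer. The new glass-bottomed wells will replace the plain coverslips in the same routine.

Fresh dimensions would mislead me if the wells were going to receive the glycerol stocks, since those nuclei can stay about a quarter narrower after dilution. But the frozen half only goes to blots. The wells get newly isolated nuclei, in the same buffer and on the same surface as the fifty already measured. I'll use those measurements as they stand, choose a diameter near the upper end of the widths, add our normal clearance and check that two small nuclei won't fit side by side.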